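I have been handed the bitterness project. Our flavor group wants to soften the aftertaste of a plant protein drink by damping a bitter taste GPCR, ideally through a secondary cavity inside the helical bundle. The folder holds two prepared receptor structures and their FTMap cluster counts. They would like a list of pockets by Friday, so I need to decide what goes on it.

My reflex is to demand 16 clusters, but that benchmark belongs to soluble proteins. Interior GPCR allosteric pockets can bind potent ligands with only 7 to 13, so I could discard the very site we need. I'll go by position within each structure, accepting the three leading FTMap hot spots plus the three leading FTSite predictions, which I still have to generate. I'll also total neighbors in one cavity, within about 5 Å, and rerank before rejecting anything. Support for totaling is thin, so I'll check it against known modulator sites.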